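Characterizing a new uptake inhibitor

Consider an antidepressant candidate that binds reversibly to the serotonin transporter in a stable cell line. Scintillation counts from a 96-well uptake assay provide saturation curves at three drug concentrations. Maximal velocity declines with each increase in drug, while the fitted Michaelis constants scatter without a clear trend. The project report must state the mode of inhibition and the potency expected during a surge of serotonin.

Such curves can arise when transport drives carriers into an inward-facing conformation that the drug prefers. KM then decreases, but weak residual uptake makes the change hard to resolve. Assuming pure noncompetitive inhibition may consequently understate potency during a surge about threefold, although few compounds support that estimate.

Before assigning a mechanism, determine IC50 concurrently at 0.05, 1 and 5 times KM, using initial rates and uniform preincubation. Compute IC50(low)/IC50(high) with confidence limits. Values near 1 support pure noncompetitive inhibition, values near 20 uncompetitive inhibition, and those between mixed binding. Quote the high-substrate IC50 for the surge.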